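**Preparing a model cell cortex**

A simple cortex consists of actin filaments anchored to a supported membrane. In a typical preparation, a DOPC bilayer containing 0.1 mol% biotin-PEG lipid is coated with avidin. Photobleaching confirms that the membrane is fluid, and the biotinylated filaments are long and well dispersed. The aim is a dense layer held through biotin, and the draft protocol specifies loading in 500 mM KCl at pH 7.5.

This buffer risks a sparse layer. Although salt can reduce nonspecific sticking, it also weakens the attraction that brings negative actin within reach of positive avidin. Load at 50 mM KCl instead, where coverage develops within minutes. Native streptavidin, being acidic, needs 0.5–1 M, while neutravidin tolerates either extreme.

Establish specificity separately with unbiotinylated filaments, and replace avidin with neutravidin if many remain. These rules are largely qualitative and least certain at intermediate salt, so check coverage and controls across a short salt series before adopting 500 mM.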